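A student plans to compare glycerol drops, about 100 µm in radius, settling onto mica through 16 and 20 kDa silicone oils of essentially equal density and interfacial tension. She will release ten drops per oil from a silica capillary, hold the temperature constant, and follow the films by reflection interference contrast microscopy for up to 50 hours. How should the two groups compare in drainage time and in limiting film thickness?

The drops in 20 kDa oil should drain more slowly, taking roughly 1.5 to 2 times as long, and should reach a similar or slightly greater limiting film thickness.

With radius, density difference and interfacial tension matched, the driving force is the same, so the time to reach a given thickness scales with viscosity. Silicone viscosity rises faster than linearly with molecular weight in this range, and the measured viscosity ratio will give the best prediction.

The limiting thickness depends on surface forces and confined chains, not bulk viscosity. If it follows coil size, it scales with the square root of molecular weight, giving an increase of about 12%. For a film a few nanometres thick, that is probably less than a nanometre and may be lost in the scatter among ten drops.

Polymer confinement might also encourage glycerol islands to form, which would matter when extending a wetting mechanism to small-molecule oils. Here both oils are the same polymer with similar chain lengths, so confinement is part of both systems and leaves the comparison intact.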